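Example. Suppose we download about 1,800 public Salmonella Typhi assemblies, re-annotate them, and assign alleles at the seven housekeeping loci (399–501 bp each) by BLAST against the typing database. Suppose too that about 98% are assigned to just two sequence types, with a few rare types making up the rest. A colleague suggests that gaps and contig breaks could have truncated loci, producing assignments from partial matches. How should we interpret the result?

Consider what one of these housekeeping fragments goes through. In the bacterium it is a conserved, single-copy sequence in a young, highly clonal lineage, with little time to accumulate changes. Culture and storage are very unlikely to alter it. It is then sheared, read many times over and reassembled. Assemblers mainly break at repeats, such as rRNA operons and insertion sequences, so this fragment usually comes through intact. Re-annotation changes its label but leaves its bases alone.

Your colleague's mechanism is nevertheless possible: a truncated fragment could lose its distinguishing base and match several alleles equally well. But the seven loci total only about 3.3 kb of a 4.8 Mb genome. Even with 50 to 100 randomly placed breaks, roughly 3 to 7% of assemblies would have an affected locus, and the real figure should be lower because breaks favour repeats. To manufacture 98% concentration, truncation would have to be widespread and repeatedly hide real variation. Under exact, full-length matching, it simply yields an unassigned locus. It could plausibly explain a few rare calls, but not the dominant pattern.

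I would read the result as real. Typhi is expected to fall overwhelmingly into ST1 and ST2, and seven-locus typing has little resolving power within it. Confirm that calls required 100% identity and coverage, and inspect the rare types for errors or mislabelled serovars. The percentages describe the public collection, and for lineages or transmission you will need core-genome SNPs, cgMLST or GenoTyphi.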